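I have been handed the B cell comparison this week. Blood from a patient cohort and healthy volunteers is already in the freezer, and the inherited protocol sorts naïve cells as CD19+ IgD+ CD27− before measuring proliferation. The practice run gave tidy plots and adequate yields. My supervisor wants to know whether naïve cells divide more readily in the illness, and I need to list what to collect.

I need an aliquot from every sort for receptor sequencing. Hidden memory cells could vary with illness and inflate proliferation, and restaining the same markers would tell me nothing about identity. I'll compare the share of clearly mutated sequences between groups. Computational CITE-seq gates can be nearly one-third memory, although physical sorts seem far cleaner. Nobody knows why, and labs report mixed results, so I must measure ours. Only if contamination appears will I try CD20, CD21 and CD24 gates. They cost cells, lack validation on sorters and wouldn't remove the disease confounding.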